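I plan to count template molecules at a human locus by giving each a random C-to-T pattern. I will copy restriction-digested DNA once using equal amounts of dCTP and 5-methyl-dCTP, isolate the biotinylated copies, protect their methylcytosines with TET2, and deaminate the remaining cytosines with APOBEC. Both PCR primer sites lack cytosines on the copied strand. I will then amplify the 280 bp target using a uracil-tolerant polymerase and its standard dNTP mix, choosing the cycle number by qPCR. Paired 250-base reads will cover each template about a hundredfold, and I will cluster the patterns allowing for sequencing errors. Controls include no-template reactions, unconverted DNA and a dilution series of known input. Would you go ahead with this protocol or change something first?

Let's see whether anything could make the number of patterns differ from the number of molecules. Two templates might receive the same pattern. At ordinary base composition, 280 bases should offer roughly fifty cytosines, giving around a thousand trillion possibilities. The polymerase may prefer one form of dCTP, but even a 70:30 split leaves the chance of a given pair matching near one in a trillion. Unless your locus is exceptionally poor in cytosine, collisions are negligible.

Could one molecule yield several patterns? You copy only once, and conversion finishes before amplification. Incomplete TET2 protection or incomplete deamination therefore just alters the pattern that molecule passes on. The later dNTP mix needs no methylcytosine, because by then the information is held as an ordinary sequence difference. Native methylation should not dictate the pattern either, since you isolate newly made strands whose marks came from the nucleotide mixture.

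The patterns do bring physical differences with them. Molecules will vary in GC content, uracil and oxidised methylcytosine, and might amplify unequally. But the primer sites cannot be changed by conversion, the polymerase tolerates uracil, and most molecules will have broadly similar numbers of converted sites. You are also counting clusters, so at hundredfold coverage a severalfold disadvantage still leaves a template visible. Outright losses during copying, capture or conversion would lower recovery, which your known-input series measures.

That leaves false patterns made during PCR or sequencing. Real patterns should differ at twenty or so positions, whereas errors change one or two, and the heavily overlapping reads help separate them. Chimeras are a more credible risk, but choosing cycles by qPCR limits the late amplification that favours them, and they should mostly appear as rare mosaics of abundant parents. Substantial inflation would also show against known input, while the no-template and unconverted reactions reveal contamination and background changes.

None of these objections survives as a reason to alter the design. I am fairly confident it will work, and I would go ahead as written.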